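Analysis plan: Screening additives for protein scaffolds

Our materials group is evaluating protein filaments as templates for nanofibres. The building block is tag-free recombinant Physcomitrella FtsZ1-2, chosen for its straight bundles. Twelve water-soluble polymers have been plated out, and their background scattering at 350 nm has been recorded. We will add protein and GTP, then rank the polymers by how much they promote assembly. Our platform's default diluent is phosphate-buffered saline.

Scattering reports assembly only if the protein otherwise stays dissolved. This moss FtsZ aggregates at neutral pH or raised salt and is inhibited by sodium, so rankings in saline would mislead.

We will purify it at pH 9.5 and screen in **37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Each score will be the signal from 7.5 µM protein with 5 mM GTP minus its GTP-free counterpart. The buffer is untested with these additives, so we will verify solubility by centrifugation and inspect hits microscopically.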